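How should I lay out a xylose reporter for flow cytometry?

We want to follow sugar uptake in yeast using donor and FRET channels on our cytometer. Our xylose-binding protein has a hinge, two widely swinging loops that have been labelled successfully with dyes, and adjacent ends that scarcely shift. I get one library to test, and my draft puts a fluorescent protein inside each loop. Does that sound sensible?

Attach the fluorescent proteins to the two ends instead, and screen every donor–acceptor combination of native forms and circular permutants. Whatever the detector, FRET depends on orientation too, so adjacent ends can respond well, probably by rotating the fluorophores. Loops that accept dyes may misfold or stop closing when given whole proteins, leaving fewer hits. Look for reproducible, opposite changes in donor and acceptor emission between low and high xylose, and verify them with full spectra. Evidence for this preference is limited, so return to exposed loops if the screen fails.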